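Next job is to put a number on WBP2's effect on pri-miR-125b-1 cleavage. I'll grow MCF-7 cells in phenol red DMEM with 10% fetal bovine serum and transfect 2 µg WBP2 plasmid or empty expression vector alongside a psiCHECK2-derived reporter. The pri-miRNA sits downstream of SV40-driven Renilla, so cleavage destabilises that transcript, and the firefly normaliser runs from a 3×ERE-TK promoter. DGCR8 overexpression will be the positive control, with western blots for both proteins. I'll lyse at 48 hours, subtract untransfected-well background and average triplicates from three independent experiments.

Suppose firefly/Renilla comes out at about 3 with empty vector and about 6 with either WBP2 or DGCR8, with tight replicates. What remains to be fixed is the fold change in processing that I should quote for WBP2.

The ratio doubles, but it measures cleavage only if WBP2 leaves firefly expression alone. Here that is unlikely. WBP2 coactivates the oestrogen receptor, MCF-7 cells express that receptor, and serum and phenol red supply oestrogenic activity. Increased ERE-driven firefly could therefore explain the whole doubling, or even conceal reduced processing. DGCR8 shows only that the reporter can respond, and tight replicates cannot remove this bias.

I'll inspect the raw channels, then repeat with a constitutive firefly promoter lacking EREs, normalising each condition to a matched no-insert reporter. Endogenous pri- and pre-miR-125b-1 measurements will provide a cross-check. No processing fold change for WBP2 can be quoted from these data.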